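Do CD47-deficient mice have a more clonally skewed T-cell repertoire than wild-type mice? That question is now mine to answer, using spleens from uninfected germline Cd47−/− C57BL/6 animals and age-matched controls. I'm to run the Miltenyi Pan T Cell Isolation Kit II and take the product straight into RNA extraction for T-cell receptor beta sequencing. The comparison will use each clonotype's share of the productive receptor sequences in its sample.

This kit with this genotype makes me pause. Immature NK cells have none of the markers the cocktail would remove them by, and they are more numerous in knockout preparations. That matters in an anti-CD3/CD28 proliferation assay, where equal totals hide unequal T-cell inputs and NK1.1+ cells add their own division, especially in knockout cultures. There I would check CD3, CD4, CD8 and NK1.1 in both groups at isolation and harvest, seed by T-cell count, and analyze the NK1.1-negative T cells.

Can those cells get into my numbers here? Nothing is being cultured. My numerator is the productive sequences belonging to one clonotype, and my denominator is all productive sequences. NK cells contribute no rearranged receptors, so they enter neither. They will supply a little of the total RNA, but that doesn't shift one clonotype relative to another.

An extra sort would therefore cost me cells and time without improving the frequencies. Kit purity is enough. I'll extract directly from the product and compare the repertoires at matched sampling depth, as I normally would.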